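Can a curve fit well and still give the wrong rate? Take a fluorescent protein regaining its glow after unfolding. Some late glow probably comes from molecules making their chromophore for the first time. Attribute it all to folding, and you underestimate the slow folding rate.

Or take a polymer film levelling on a nonstick surface. It slides as well as flows, and if your equation allows no sliding, it reports a liquid much runnier than the real one. Each time, one process is billed for the work of two.

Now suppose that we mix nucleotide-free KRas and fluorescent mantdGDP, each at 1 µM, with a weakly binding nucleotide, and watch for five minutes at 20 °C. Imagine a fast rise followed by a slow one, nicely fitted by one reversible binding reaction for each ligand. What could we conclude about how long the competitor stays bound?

Notice that we've offered the fit just one explanation for delay, so it will use that for every delay. Competitor release is our folding, or our viscosity. Any sluggish change in the protein is our maturation, or our sliding. If that change is slower than replacement, we should overestimate the competitor's stay.

And KRas can show a slow phase without any competitor, as though 20–30% were slowly emerging from a non-binding state. So first record five minutes with probe alone, using the same preparation. Integrate one-step binding numerically and fit it. If an additional rise remains, put reversible conversion into the scheme, and fit this control together with traces at 0.5, 1 and 3 µM competitor.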